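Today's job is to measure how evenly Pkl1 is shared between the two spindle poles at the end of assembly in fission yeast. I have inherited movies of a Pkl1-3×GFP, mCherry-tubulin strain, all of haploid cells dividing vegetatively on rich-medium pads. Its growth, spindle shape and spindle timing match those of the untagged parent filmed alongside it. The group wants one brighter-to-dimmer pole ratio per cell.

Do these controls cover what I am measuring? They would fall short for meiosis I, where a tagged motor can behave like a partial mutant despite healthy growth and mitosis. But my movies show only mitosis in rich medium, and the fusion already matches its parent in that very division and medium. There is no reason to add meiotic controls. I will make sum projections at the end of assembly, integrate GFP in equal regions around both poles, subtract local background and divide the larger value by the smaller.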